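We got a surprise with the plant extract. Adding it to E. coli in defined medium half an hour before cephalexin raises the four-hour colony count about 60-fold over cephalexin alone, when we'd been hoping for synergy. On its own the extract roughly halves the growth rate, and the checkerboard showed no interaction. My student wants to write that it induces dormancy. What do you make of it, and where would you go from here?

My best bet is ordinary tolerance from slower growth, possibly exaggerated by plating. β-lactam killing scales roughly with growth rate, so halving growth could turn a 3.6-log kill into a 1.8-log kill, which is your whole 60-fold effect. The checkerboard is consistent with that, because it measures growth inhibition and misses changes in killing rate. I wouldn't write "dormancy", since you have no evidence yet that any cells stop growing.

I'd start with a time-kill comparing cephalexin alone, cephalexin plus extract, and cephalexin plus enough chloramphenicol to halve growth (titrate from about 0.5 to 2 µg/mL). Match solvent, pH and cell density at drug addition, and take washed counts at 0, 1, 2, 4, 6, 8 and 24 hours from three independent cultures. A poorer carbon source makes a good second growth-matched control. Plot survival against both hours and the doublings expected without cephalexin.

- If the curves coincide per doubling, slower growth is enough to explain the result.
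- If the extract raises a late plateau above the growth-matched controls, it may increase persisters. Time-lapse microscopy would show whether survivors had stopped growing before treatment, which is the evidence a dormancy claim needs.
- If killing stays slower even per doubling, suspect reduced drug exposure or a protective stress response. Plant phenolics such as salicylate induce the mar system and reduce porin entry, so try a marA deletion, though the flat checkerboard makes this less likely.

Wall-damaged survivors from defined medium can die on rich agar, and heavier losses from the faster culture would inflate the protection. That's uncertain for cephalexin, so also count each condition at 0 and 4 hours by most probable number (MPN), using replicate dilutions in drug-free defined medium. If the MPN-to-colony ratio differs between conditions, use MPN throughout.

Look at the cells before plating, too. Cephalexin produces filaments, and any that remain intact can divide once the drug is removed, so plate promptly and consistently after washing.

If protection exceeds the growth-matched controls, vary when you add the extract, try washing it out before treatment, and then fractionate to see whether protection separates from growth inhibition. Otherwise I'd drop it as a cephalexin partner.

For now, your student can write that "extract pretreatment increased four-hour colony recovery about 60-fold, with no checkerboard interaction, consistent with tolerance associated with slower growth, although the difference in killing may be much smaller."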